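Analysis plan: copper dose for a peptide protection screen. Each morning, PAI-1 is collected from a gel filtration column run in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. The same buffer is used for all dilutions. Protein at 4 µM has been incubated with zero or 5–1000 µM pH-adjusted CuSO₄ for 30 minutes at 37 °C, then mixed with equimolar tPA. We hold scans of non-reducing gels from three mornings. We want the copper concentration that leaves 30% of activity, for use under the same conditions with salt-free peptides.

The copper dose needed to inactivate PAI-1 depends strongly on the ammonium sulfate present during the incubation. At the 250 mM often used to preserve the protein, the 30-minute midpoint lies above 1000 µM, compared with roughly 150 µM at 100 mM. A titration in such a storage buffer would need repeating at lower salt. Here the column and every dilution use 100 mM, and the peptides bring no salt. The reactions are already in suitable conditions, so we will analyse the existing gels in the ordinary way, with no further buffer change.

1. We will measure the PAI-1–tPA complex band in each lane, using unsaturated scans, and subtract local background.
2. We will calculate remaining activity as the corrected intensity with copper divided by the corrected intensity of that morning's incubated copper-free control. This allows for spontaneous latency, which takes roughly a quarter of the activity during the incubation.
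3. We will plot the fraction against log copper concentration for each morning separately.
4. We will find the two doses that bracket 0.30. For doses c₁ and c₂ with fractions f₁ and f₂, the target is given by log c = log c₁ + [(f₁ − 0.30)/(f₁ − f₂)] × (log c₂ − log c₁).
5. We will report the geometric mean and range of the three estimates. The target will probably exceed 150 µM, but that is only a rough guide, and our own curves will decide.
6. We will confirm the chosen dose at 4 µM PAI-1, after the longest cold wait expected on a screening day.

The dose applies to this incubation time only. The remaining fraction is approximately exp[−(k − k₀)t], where k and k₀ are the inactivation rates with and without copper, so the screen will keep to 30 minutes at 37 °C.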